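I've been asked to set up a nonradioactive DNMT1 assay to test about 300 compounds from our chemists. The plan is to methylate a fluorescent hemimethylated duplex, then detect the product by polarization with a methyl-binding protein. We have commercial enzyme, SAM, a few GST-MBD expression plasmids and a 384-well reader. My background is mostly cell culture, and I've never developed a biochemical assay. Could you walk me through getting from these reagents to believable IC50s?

Get detection working first, because MBDs also bind hemimethylated DNA.

1. Purify GST-MBD and titrate it to several micromolar against 10 nM hemimethylated and fully methylated duplexes at 150 to 500 mM NaCl. Tandem MBD1 may not discriminate at 150 mM, probably through nonspecific binding, so try 1.5 µM at 400 mM. This may not hold for your construct, so check which conditions separate best, then calibrate with mixtures.
2. Try 100 nM duplex, 5 µM SAM and 5 to 50 nM DNMT1 at 37 °C in NaCl-free buffer (salt inhibits DNMT1) with 0.01% Triton. Choose a time within the linear phase.
3. Stop by diluting tenfold into MBD plus excess SAH, at your chosen final salt.
4. Aim for Z′ above 0.5 between DMSO and no-SAM controls, and confirm that SAH inhibits.
5. Screen at 20 µM, then run ten-point, threefold dilutions of hits on three days.
6. Add hits to enzyme-free 1:1 substrate and product to expose fluorescence artefacts and MBD inhibition.

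Confirm hits with MTase-Glo, which is also your fallback if the MBD discriminates poorly.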